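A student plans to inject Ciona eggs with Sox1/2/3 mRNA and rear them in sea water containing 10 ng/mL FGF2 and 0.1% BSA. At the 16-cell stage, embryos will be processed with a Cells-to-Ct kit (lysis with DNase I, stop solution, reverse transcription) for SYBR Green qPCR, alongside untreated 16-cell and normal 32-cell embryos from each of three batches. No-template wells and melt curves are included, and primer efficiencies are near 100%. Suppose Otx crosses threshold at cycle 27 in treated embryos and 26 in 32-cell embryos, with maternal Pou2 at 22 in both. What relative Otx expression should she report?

SYBR Green qPCR follows the accumulation of double-stranded product. With primer efficiencies near 100%, that product doubles each cycle, so crossing threshold one cycle later means starting with half as much template. A reference transcript corrects for differences in the amount of material and in reverse transcription. Maternal Pou2 suits this purpose because it is loaded into the egg and should change little over one early cleavage, so the comparison is effectively per embryo despite the different cell numbers.

A crude lysate also contains genomic DNA, and no-template wells would not reveal it. Could it account for the Otx signal? It would have to survive the DNase I step in amounts comparable to the cDNA. A 16-cell embryo has only a few dozen copies of the locus before digestion, and the kit removes most of those, whereas an active gene supplies many transcripts per expressing cell. Residual DNA is therefore unlikely to shift the result appreciably. The untreated 16-cell embryos, which have the same DNA content and should not yet have switched on Otx, already provide a measure of that background.

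The calculation uses the normal 32-cell embryos as the calibrator. For treated embryos, ΔCt is 27 − 22 = 5, and for 32-cell embryos it is 26 − 22 = 4. The ΔΔCt is therefore 1, and relative expression is 2^(−1) = 0.5.

**She should report that Otx in treated 16-cell embryos is about 0.5 times the level in normal 32-cell embryos, normalized to Pou2.** She should calculate ΔΔCt separately for each of the three batches, give the mean and spread, and plot the untreated 16-cell values alongside to show how much of the early expression is due to the treatment.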